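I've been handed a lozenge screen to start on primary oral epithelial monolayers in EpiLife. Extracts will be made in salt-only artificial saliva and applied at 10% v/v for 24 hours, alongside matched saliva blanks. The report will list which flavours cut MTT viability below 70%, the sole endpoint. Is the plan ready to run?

Everything will be scored against a vehicle that I'm assuming does nothing. When a vehicle pushes the measurement the same way as the product, the product's effect comes out too small. And this saliva can be active: at 5–20% it can lift IL-8 in such cells as much as 15-fold or so, which could hide an inflammatory flavour.

To mislead me, though, it has to move the quantity I'm reporting. My blanks may well secrete extra IL-8, but MTT viability stays near 100% at this percentage and exposure. A toxic flavour still has the whole scale to fall through. I'll run the plan as written, divide each extract's signal by its blank's, and list those below 70%.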